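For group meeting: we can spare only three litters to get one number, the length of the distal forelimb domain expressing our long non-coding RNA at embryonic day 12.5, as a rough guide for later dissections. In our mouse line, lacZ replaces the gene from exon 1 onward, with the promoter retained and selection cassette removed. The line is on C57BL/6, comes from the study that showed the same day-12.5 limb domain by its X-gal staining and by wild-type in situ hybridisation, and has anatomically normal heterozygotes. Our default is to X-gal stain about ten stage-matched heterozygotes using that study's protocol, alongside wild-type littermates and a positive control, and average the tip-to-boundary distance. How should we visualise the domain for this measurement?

What we need is for the blue boundary to stand in for the RNA boundary, so let's see what could separate them. Replacing the gene from exon 1 onward could remove regulatory elements inside it, even with the promoter retained and the cassette gone. And β-galactosidase is stable, so it could linger in cells that have stopped transcribing the gene and make the domain look too long. But X-gal in this very line has already shown the same limb domain as wild-type in situ hybridisation at day 12.5. Either effect, if large enough to mislead a dissection, should have spoiled that agreement.

Could losing one copy change the limb we're measuring? The heterozygotes are anatomically normal, and the match to the wild-type pattern also argues against a substantial shift in expression.

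Then there's the stain itself, since the apparent edge depends on fixation and development time. We're using the protocol that gave the match, though, and a day-12.5 limb is thin enough for whole-mount staining. Wild-type littermates will reveal endogenous activity, and the positive control will reveal a failed reaction. Fixation may shrink the tissue a little, but I'd expect that to fall within the margin of a hand dissection.

Do three litters give us enough? At six to eight embryos each, with half heterozygous, we'd expect nine to twelve. Stage matching may cost a few, but even seven would bring the standard error below 40% of the embryo-to-embryo standard deviation, which is plenty for a rough guide. Switching to in situ hybridisation would spend scarce embryos re-establishing an agreement we already have.

Let's use X-gal as planned and average the tip-to-boundary distance across the stage-matched heterozygotes.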